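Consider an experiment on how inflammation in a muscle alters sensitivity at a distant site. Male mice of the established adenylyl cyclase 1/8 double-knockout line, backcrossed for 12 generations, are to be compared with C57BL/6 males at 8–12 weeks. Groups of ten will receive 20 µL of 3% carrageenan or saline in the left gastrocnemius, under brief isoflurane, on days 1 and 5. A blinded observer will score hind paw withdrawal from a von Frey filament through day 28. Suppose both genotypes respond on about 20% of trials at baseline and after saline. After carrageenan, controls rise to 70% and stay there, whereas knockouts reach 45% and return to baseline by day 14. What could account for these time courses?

Carrageenan is placed in the muscle while the paw is tested, so increased withdrawal represents secondary hypersensitivity, largely reflecting central sensitization. Adenylyl cyclases 1 and 8 couple calcium entry to cAMP, PKA and CREB signalling, which strengthens and maintains transmission in spinal and cortical pain circuits.

Because withdrawal is a movement, a motor deficit could imitate reduced sensitivity. It would, however, have to spare responses at baseline and after saline, permit a rise to 45%, and then remove the entire excess by day 14. A constitutive weakness fits that pattern poorly, and weakness from the inflamed muscle should be greatest early, when knockouts respond most. Genetic background is another possibility, but twelve backcrosses leave little donor genome outside the targeted regions, making it an unlikely source of so large a difference with matched baselines.

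The likeliest account is that repeated muscle inflammation establishes lasting central sensitization that depends on AC1, AC8 or both. Knockouts retain normal baseline sensitivity and mount a smaller, transient response through inflammatory input and other signalling pathways, but fail to sustain it as the acute inflammation subsides. Controls consolidate the change and remain at 70%. The double knockout does not identify which enzyme or anatomical site is responsible.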